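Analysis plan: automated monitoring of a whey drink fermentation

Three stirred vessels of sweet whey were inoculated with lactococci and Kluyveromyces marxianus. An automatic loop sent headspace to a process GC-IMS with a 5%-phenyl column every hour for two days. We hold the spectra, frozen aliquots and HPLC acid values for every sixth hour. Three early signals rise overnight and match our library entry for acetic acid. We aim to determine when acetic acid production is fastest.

No rates will be fitted until these signals are verified. Ethyl acetate and diacetyl can accumulate alongside the acid and together reproduce three of its peaks, while the acid itself may stay invisible at roughly 700 mg/L. Correlation with HPLC over time therefore cannot establish identity.

1. We will pass separate standards of all three compounds, plus ethanol, through the loop. The overlap affects some instruments and spares others, so ours needs its own check.

2. As the deciding test, we will measure yeast-free fermented whey, supplemented to at least our highest HPLC acetic acid value and matched in pH.

3. If that whey lacks the signals, production rates will come from HPLC. Signals matching our ester or diacetyl standards will receive those names provisionally, with overlaps noted.

4. If diacetyl and the acid coincide, we will explore drift tube temperatures from 60 to 140 °C where possible. We will keep the lowest that separates them, perhaps near 120 °C, and recheck with all standards and ethanol-rich late aliquots. A polar column is the fallback.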